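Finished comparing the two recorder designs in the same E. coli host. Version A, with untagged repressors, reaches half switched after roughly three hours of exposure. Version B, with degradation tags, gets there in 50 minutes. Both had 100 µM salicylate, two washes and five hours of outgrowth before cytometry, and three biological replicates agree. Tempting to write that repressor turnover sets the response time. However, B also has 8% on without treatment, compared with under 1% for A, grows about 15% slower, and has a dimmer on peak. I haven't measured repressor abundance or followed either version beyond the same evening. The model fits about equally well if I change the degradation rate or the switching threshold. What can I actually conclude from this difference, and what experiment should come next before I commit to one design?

You can conclude that at 100 µM salicylate, B needs about a third to a quarter of the exposure to reach half switched, as scored five hours later. You can't yet say that turnover sets the response time. Tags both speed repressor removal and lower its steady-state level, so B may simply start closer to the threshold, which is the ambiguity your model shows. Dose could also be limiting, since more inducer may inactivate the repressor sooner and more completely.

The 8% background suggests a less stable off state. The dimmer peak could reflect a weaker on state or general burden. Slower growth should slow dilution, so it is unlikely to explain the faster response.

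Before choosing, pulse both with 100, 250, 500 and 1000 µM for 15, 30, 60 and 180 minutes, checking growth. If A switches quickly enough at a dose your application will supply, you may not need tags.

I'd also test retention, since a recorder has to hold both states:

- Give both versions a saturating pulse, wash, and passage without salicylate for three days alongside untreated cultures, in triplicate. Daily 1:1000 dilutions give about ten generations each.
- Run cytometry at five hours and then daily, comparing by generation and gating each version on its own peaks.
- Include a half-switched culture, which will readily show whether one state outgrows the other.
- Reinduce at the end. Cells that reverted should switch again, whereas broken circuits generally won't.

If B's untreated fraction climbs or its on fraction decays, choose A, provided it holds and your exposures are long or strong enough to switch it. If B is stable and you need to catch short events, it is usable, although 8% background will hide rare ones. If you need both speed and low background, try a weaker tag or slightly stronger expression of the repressor that holds the off state.

To claim a mechanism, measure repressor abundance and half-life by western blot after blocking translation, and fix those values in the model. The stronger test is an untagged version with expression lowered to match B's abundance. If it switches as fast as B, abundance is enough to explain the difference.

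For now, I'd write that "at 100 µM salicylate, degradation tags shortened the exposure required for switching, with increased background and slower growth. Either design may record shorter pulses at higher doses."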